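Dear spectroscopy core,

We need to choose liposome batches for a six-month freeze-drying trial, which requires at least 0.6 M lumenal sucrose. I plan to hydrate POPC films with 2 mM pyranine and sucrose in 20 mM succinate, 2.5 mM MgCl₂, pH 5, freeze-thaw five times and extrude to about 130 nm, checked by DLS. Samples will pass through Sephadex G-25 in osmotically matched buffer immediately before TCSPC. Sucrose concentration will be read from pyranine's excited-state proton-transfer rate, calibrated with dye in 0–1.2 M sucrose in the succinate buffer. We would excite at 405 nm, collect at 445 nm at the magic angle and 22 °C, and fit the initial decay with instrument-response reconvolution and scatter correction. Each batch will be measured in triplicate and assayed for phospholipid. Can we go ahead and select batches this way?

Pyranine reports sucrose indirectly, because proton transfer slows as the surrounding water becomes less available and less mobile. A solution calibration therefore transfers to liposomes only if the trapped dye remains dissolved in comparable surroundings.

Much of the design supports this. At pH 5 the ground state is almost entirely protonated, and the chosen wavelengths follow that form. Proton acceptance by succinate is included in the calibration. Gel filtration removes external dye, osmotic matching limits volume changes, and reconvolution, scatter correction and magic-angle detection address the main optical distortions. At 2 mM, dye molecules are roughly nine nanometres apart, so strong self-quenching in solution is unlikely.

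The column, however, cannot remove dye adsorbed to the inner leaflet. As a rough estimate, each vesicle holds a thousand dye molecules and exposes sixty thousand lipids to its lumen, equivalent to over 100 mM lipid. Even weak affinity could therefore bind an appreciable fraction. Pyranine's negative charge hinders membrane crossing, but zwitterionic POPC does not repel it, and magnesium adsorbed to the headgroups can favour association. The protonated dye is also less highly charged than its conjugate base.

At that interface, proton transfer would probably be slower, which is the same change that sucrose produces. Bound dye would also emit for longer at 445 nm. Fitting the initial decay reduces the influence of a long tail, but the initial slope still averages free and bound populations. Batches below 0.6 M could consequently pass, and neither DLS nor the phospholipid assay would reveal the error.

Overestimation is thus a credible risk, although its size is uncertain, and selection should wait for one validation. Vesicles prepared identically without sucrose should be compared with free dye by decay and time-resolved anisotropy, with the anisotropy comparison repeated near 0.6 M. Apparent sucrose in the blank, or a slowly rotating population, would indicate binding. If either appears, batches should instead be selected by a direct assay of entrapped sucrose divided by independently measured trapped volume.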